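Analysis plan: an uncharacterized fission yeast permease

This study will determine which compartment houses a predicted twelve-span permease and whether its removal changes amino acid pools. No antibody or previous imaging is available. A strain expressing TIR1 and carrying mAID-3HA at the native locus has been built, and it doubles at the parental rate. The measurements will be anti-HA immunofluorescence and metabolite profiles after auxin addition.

Location will be assigned from an additional, otherwise identical knock-in carrying only 3HA. Degron fusions can stall along the secretory route despite normal doubling, so the existing strain could indicate the wrong compartment. Evidence for this is limited, making direct comparison necessary.

Both strains will be co-stained, without auxin, for endoplasmic reticulum, Golgi and candidate destinations. We will calculate each compartment's fraction of background-corrected HA signal per cell. Disagreement beyond clonal variation will provisionally be resolved in favor of 3HA. Depletion work in the degron strain will follow this comparison.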